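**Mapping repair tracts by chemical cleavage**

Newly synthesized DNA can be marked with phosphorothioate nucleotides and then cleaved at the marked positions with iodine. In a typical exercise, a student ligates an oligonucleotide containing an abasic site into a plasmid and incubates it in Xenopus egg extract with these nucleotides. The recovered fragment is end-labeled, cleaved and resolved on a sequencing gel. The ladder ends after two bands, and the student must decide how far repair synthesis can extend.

A short ladder cannot settle this question, because ligation produces relaxed circles. In egg extract these yield few tracts beyond two nucleotides, while negatively supercoiled circles can yield mostly longer ones, whatever the detection chemistry.

Treat half the plasmid with gyrase and ATP for about three hours at 37°C, and carry the remainder through without enzyme. Purify both by phenol extraction and precipitation, verify supercoiling on intercalator-free agarose, and compare their ladders after parallel repair. This dependence is not widely tested, so run the pair and state the topology beside each result.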